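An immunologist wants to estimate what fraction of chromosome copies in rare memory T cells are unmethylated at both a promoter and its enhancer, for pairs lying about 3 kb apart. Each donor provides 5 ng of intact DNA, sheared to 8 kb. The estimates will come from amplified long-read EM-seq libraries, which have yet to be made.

Denature in about 67% formamide at 80 °C. Mix 6.6 µL of protected, cleaned DNA with 13.4 µL formamide, heat for 10 minutes, chill immediately and deaminate directly in 100 µL. APOBEC tolerates this carryover.

A fraction p has standard error √[p(1−p)/n], where n counts independent molecules spanning both sites. Only unbroken strands amplify, so extra PCR cannot replace lost ones. Cooler denaturation probably preserves more than the standard 85 °C in 20% formamide, tightening the estimate. Evidence is limited, so compare deduplicated spanning reads from a split sample at matched depth.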